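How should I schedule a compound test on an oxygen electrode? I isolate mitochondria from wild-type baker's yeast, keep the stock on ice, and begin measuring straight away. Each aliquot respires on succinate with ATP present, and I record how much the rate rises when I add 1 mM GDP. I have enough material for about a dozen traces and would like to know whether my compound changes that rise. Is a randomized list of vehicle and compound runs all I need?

The detail that matters is that your comparison would include the first GDP trace from a fresh isolation. GDP can raise respiration about 2.3-fold in that trace, but only about 1.25-fold in later aliquots, which can then respond steadily for five hours or more.

The first rise above baseline is thus about five times the others. Put it among three controls and an inert compound seems to inhibit by nearly 60%. Randomizing within a preparation only decides which group receives it. Use this schedule instead.

1. Prepare medium with 10 mM phosphate and 2 mM magnesium, without phosphorylation inhibitors. Add 2 mM ATP before 5 mM succinate for a steady baseline.
2. Run one untreated GDP trace, having decided in advance to report it separately. Log time since isolation for every run.
3. Start vehicle traces 15–30 minutes later. For each, subtract its own baseline from the rate after GDP. Continue until two consecutive increments agree within your normal repeatability.
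4. Now interleave vehicle and compound in balanced order, and average only these runs. Expect increments of around 50 nmol O/min/mg, so let their scatter determine your replication.
5. Close the comparison with a vehicle trace to show that the plateau lasted.

The drop alone does not mean that the mitochondria have failed. If you are worried, add 1 mM ADP after GDP on the plateau and look for about twice the baseline rate. Oligomycin or carboxyatractyloside should eliminate GDP stimulation, but save them until the end because carryover could imitate the drop.

The evidence comes from one laboratory and one wild-type strain at this GDP concentration. It is unclear whether elapsed time or run order is responsible, so use step 3 to check your own preparation even if it has already rested on ice.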